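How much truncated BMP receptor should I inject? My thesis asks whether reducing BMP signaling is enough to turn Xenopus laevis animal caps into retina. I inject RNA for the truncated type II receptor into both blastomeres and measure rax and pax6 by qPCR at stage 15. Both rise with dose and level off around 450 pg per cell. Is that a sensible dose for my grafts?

A cap's response to this receptor can reflect two pathways, because doses that only partly block BMP can strongly suppress Activin/Nodal–Smad2 signaling. Losing both promotes retina, so your plateau may overstate BMP's role. Let Smad2 set your ceiling.

1. Work mainly downward, using 0, 30, 60, 125, 250 and 450 pg per cell.
2. Load 20–75 µg of protein prepared with phosphatase inhibitors, since phospho-Smad2 is faint. If necessary, add 50 pg of Smad2 RNA per cell throughout a parallel series, control included. Verify that this alone causes neither elongation nor eye-field expression.
3. Include 100 µM SB431542 as your Smad2 inhibition control. Avoid 200 µM, which also affects BMP signaling.
4. Blot stage 15 caps, ideally from three clutches, for phospho-Smad1/5/8, phospho-Smad2, both totals and a loading control. Totals should stay constant. For each pathway, remaining activity = (treated phospho/loading) ÷ (control phospho/loading).
5. Confirm that epidermal keratin falls. If controls express brachyury, a decline suggests Smad2 inhibition, so missing mesoderm cannot establish specificity.
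6. Most importantly, choose the strongest BMP inhibition that keeps phospho-Smad2 within control variation, even if it is incomplete. Possibly no dose will pass. In that case, change reagents or report dual inhibition.
7. Cross-check both pathways with 10–20 µM dorsomorphin. It can lower Smad2 activity at 30 µM and kills cells at 40 µM.
8. Graft control, receptor, SB431542 and combined groups. If SB431542 adds nothing, see whether the receptor already suppressed Smad2.

These amounts rest on thin evidence and labs' findings differ, so verify them in your clutches. Your qPCR may also disagree with graft fate.

Beyond frog caps, compare eye-field expression and retina formation with and without Activin/Nodal inhibition. In adherent human embryonic stem cells, continuous SB431542 plus Noggin can repress eye-field genes.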